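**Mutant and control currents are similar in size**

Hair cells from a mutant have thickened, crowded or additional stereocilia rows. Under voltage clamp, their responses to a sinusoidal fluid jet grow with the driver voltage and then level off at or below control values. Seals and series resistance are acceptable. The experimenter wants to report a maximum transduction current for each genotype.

**Remedy.** Insert a sustained step toward the tallest row between two identical sinusoidal bursts, and leave the sinusoid at a safe amplitude. The offset can recruit current that oscillation alone misses.

**Likely cause.** Abnormal bundles may follow the jet poorly, leaving some rows understimulated despite a plateau. Turning up the jet can pull the rows apart and abolish transduction. Both errors can make a mutant with larger currents look ordinary.

**Procedure.** These settings are unvalidated starting points.

1. Set each burst to five cycles at 50 Hz and the step to 100 ms. Rest several seconds between sweeps.
2. Use pilot cells to choose whether the second burst comes just after the step or during the held offset. Apply that timing to both genotypes.
3. Watch each bundle as you raise the sinusoid. Stop when the current levels off, always below drives that split pilot bundles. Never force saturation.
4. Add the step at about a quarter of the sinusoid's peak drive. Increase it carefully until the second response grows no further, keeping the rows together.
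5. Measure mean peak-to-peak currents I1 and I2 for the two bursts. Report both, along with R = I2/I1, and estimate the maximum from the largest reproducible current.
6. Run the pair without a step to rule out an effect of repetition. With a held offset, make sure the negative half-cycle still shuts the channels.
7. Repeat a small stimulus at the end. Reject sweeps taken after row separation or persistent current loss.

**Interpretation.** Compare R across genotypes. Values above one point to missed current, values near one with flattened peaks support saturation, and values below one suggest adaptation, rundown or damage. Label unsaturated responses as lower bounds.

**Caution.** Evidence is confined to immature inner hair cells of one mouse mutant, so judge the gain from your own ratios. An increase neither locates the channels nor shows that all have opened.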